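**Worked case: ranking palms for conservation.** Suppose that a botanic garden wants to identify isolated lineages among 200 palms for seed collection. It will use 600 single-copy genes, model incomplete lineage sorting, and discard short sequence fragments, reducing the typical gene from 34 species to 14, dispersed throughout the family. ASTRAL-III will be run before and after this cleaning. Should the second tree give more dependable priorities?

**Solution.** The cleaning step removes observations from inputs that are already thin. Methods differ in how much absence they tolerate, so improving the individual records can carry a dataset out of the range where the chosen method works well.

Here the missing fraction rises from 83% to 93%. At the first level, ASTRAL-III keeps pace with its successor, unweighted ASTER. Above 90% it can fall far behind. The second tree may therefore be worse, making a palm with close relatives appear isolated and misdirecting the collectors. Hybrid weighted ASTRAL is no assured rescue: its advantage over ASTRAL-III at 20–60% random absence can reverse at 80%, an effect that remains unexplained.

With scattered gaps this extensive, the garden should run Asteroid and unweighted ASTER alongside ASTRAL-III on both datasets. Of these, Asteroid usually comes closest to the true tree. For the filtered genes, add Asteroid's splits to ASTRAL-III's search, which largely repairs its shortfall. Then rank the palms under each tree, and flag those whose priority depends on the method.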